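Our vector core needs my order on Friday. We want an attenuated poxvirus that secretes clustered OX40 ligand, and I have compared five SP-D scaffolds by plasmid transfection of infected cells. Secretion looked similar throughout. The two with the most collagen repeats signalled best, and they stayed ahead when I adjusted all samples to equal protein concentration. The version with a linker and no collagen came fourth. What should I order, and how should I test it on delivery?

Order two viruses at once: your leader and your best collagen-free fusion. Equalising concentrations established which protein is more potent, but useful output is potency multiplied by the amount secreted. Once encoded in the virus, an SP-D fusion containing collagen may be produced so poorly that a lower-ranked design overtakes it. Your runner-up shares that risk, which makes it a weak backup.

When the stocks arrive, proceed as follows.

1. Confirm their sequences and titres.
2. Infect production cells in parallel, matching multiplicity and collection time.
3. Serially dilute these supernatants and your retained screening samples. Record the dilution factor giving a set signal below saturation, and compare the ratio between designs in each setting.
4. Probe a reducing blot for a common epitope. Faint bands point to yield, whereas normal bands with weak signalling point to function or assembly.
5. Advance whichever recombinant repeatedly gives more activity per volume, after checking that replication matches empty vector.

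Support for this precaution comes from just one partner and strain, so your leader may still win.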